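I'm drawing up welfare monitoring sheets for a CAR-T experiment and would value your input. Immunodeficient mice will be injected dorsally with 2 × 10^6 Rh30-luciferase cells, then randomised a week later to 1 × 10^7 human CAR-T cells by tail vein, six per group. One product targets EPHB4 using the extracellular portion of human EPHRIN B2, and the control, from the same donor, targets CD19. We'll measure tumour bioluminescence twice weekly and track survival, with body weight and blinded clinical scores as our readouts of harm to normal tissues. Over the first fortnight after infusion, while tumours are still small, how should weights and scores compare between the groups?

I would expect the groups to look similar, with stable or slowly rising weights and scores near baseline, perhaps after a brief dip around infusion.

The point to weigh is that ephrin B2 is highly conserved, so your CAR can probably bind mouse EphB4, including that on venous endothelium. To separate the groups, though, it would have to injure enough normal tissue to make the mice ill. Killing depends on antigen density, and resting adult tissues generally display much less EphB4 than an overexpressing tumour. That makes overt illness the less likely outcome, although it cannot be excluded beforehand. Small tumours and defective host immunity also make severe cytokine release unlikely. Xenogeneic graft-versus-host disease usually takes three weeks or more, and both groups share the donor and dose.

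On the sheets, record baseline weight, then check weight, posture, coat, activity and breathing daily for the first week and at least three times weekly afterwards, using your approved humane endpoints. An early, sustained decline confined to the EPHB4 group would warrant prompt veterinary review.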